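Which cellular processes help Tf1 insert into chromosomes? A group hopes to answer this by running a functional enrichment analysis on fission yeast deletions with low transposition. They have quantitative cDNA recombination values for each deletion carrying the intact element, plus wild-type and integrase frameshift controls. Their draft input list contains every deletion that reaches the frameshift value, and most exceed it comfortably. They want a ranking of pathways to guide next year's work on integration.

Each recombination value arises from the cDNA reaching the nucleus, the host's recombination machinery, and a boost from integrase protein that requires no catalysis. A deletion blocking only integration preserves all three. The frameshift loses the boost, which is why so many deletions can exceed it.

It follows that the expected value for a pure integration block is B, the relative recombination with stable but inactive integrase. A deletion with relative recombination R retains roughly R/B of that expectation. With B near two-thirds and the frameshift a little below half, the draft list admits strains about a third short. Expression or nuclear transport pathways could then rank as integration pathways.

Rebuild the list before ranking anything. Assay several active-site mutants with the same reporter, verify normal protein and no integration, and average them to obtain B. Keep deletions above a cutoff just under B, chosen from allele and replicate variation. Remove those with Gag or integrase down at least twofold. Then test enrichment against all genes screened, repeating with nearby cutoffs because the threshold is a judgment. The resulting pathways are candidates for late steps.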